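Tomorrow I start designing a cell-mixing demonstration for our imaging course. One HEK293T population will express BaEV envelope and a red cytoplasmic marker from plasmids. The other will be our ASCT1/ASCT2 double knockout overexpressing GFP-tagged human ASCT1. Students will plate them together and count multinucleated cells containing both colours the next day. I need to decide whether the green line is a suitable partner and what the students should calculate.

Human ASCT1 makes me pause, because this sort of line is a poor target for BaEV-pseudotyped vectors. Particles enter it hundreds of times less efficiently than they enter cells with ASCT2, so a standard titre badly overstates delivery.

But the students will be watching envelope-bearing cells fuse with their neighbours. Overexpressed, GFP-tagged human ASCT1 supports that strongly in HEK293T. Why fusion and particle entry differ is unsettled, and I don't need an explanation to choose the line. It is a working receptor for this purpose.

I'll mix the populations in equal numbers and stain the nuclei before imaging. Students will divide the nuclei inside two-colour syncytia by all nuclei in each field. One control mixture will omit the envelope plasmid, and another will use unrescued double knockouts, so they can see whether multinucleated cells depend on both envelope and receptor.

Their write-ups should describe fusion without drawing conclusions about vector delivery. I'll use the green line and run the practical as an ordinary co-culture.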